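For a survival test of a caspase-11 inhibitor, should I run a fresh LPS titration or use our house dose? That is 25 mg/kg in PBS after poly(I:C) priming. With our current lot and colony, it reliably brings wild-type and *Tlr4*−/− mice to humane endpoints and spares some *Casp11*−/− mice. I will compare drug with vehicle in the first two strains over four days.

An inherited dose merits a question whenever survival is meant to identify a target. If death at that dose also needs a second pathway, blocking it will mimic the desired drug. Primed mice given moderate LPS can still need TLR4 to die, which lets receptor antagonists masquerade as caspase-11 inhibitors.

That requires a challenge which mice survive once TLR4 is out of action, and your receptor knockouts succumb. Your caspase knockouts also retain an advantage. Those are the two conditions a titration would seek, and they already hold for the lot and colony you will use. Save the animals, and run your planned comparison at the house dose.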